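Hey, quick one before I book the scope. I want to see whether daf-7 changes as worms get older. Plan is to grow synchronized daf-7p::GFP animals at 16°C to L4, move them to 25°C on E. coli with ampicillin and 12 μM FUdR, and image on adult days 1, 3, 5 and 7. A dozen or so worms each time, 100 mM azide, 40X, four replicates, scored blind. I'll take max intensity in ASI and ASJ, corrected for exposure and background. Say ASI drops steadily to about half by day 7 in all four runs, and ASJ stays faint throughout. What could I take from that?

Let's start with what we're measuring, which is GFP made from the daf-7 promoter, and ask what besides age could halve it.

First we have the move to 25°C. Warmth can lower daf-7 expression, and GFP made at 16°C will linger, so we could be watching the reporter settle to a new level. But day 1 already comes after the shift, and with a GFP lifetime of very roughly a day or two, we'd expect most of that drop early, followed by a plateau. It could contribute between days 1 and 3, but it explains a continuing fall from day 3 to day 7 poorly.

Then we have the plates. Ampicillin stops sensitive E. coli from replenishing the lawn, and daf-7 responds to food and crowding. We'd need progressive depletion to mimic this trend, which is unlikely if we keep ample lawns. FUdR blocks DNA synthesis and alters reproductive physiology, but ASI is postmitotic, the dose is low, and preventing progeny helps keep food and crowding steady. So these define our culture conditions without being likely causes of the decline.

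Finally, azide depletes ATP and can acidify cells, dimming GFP, and 100 mM is a strong dose. It has little time to alter the amount of GFP, though. If we image promptly at a consistent interval, it would have to dim old neurons about twice as much as young ones to produce our result, which is unlikely.

So we can take it that daf-7 reporter expression in ASI falls by about half over the first adult week under these conditions, consistent with declining daf-7 transcription with age. ASJ shows no detectable induction, though it's too faint to reveal a decrease. We haven't measured secreted DAF-7 or shown an effect on ageing. Go ahead and book the scope.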